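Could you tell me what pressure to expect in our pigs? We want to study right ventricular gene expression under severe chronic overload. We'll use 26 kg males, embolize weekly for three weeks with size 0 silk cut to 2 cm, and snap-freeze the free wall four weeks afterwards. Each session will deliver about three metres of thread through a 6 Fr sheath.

Your dose is given as a total, although the flow acts on each piece. Dividing a material changes how it travels and catches, so equal totals can block quite different parts of a branching system.

Your snippets will probably disperse instead of gathering in the large arteries. Even combined with beads, silk that short gives only mild hypertension. I would expect less than 40 mmHg, and you could mistake the response to a modest load for the response to a severe one.

Keep the thread, but cut it to 15 cm. That length isn't proven optimal, but it produces durable proximal plugs, probably through tangling, with no clot, beads or drugs. Flush each strand separately with saline, about 15–30 per session, treating the left lung, then the right beyond its cranial branch, then the left. End the successive sessions when mean pressure passes 40, 45 and 50 mmHg. Falling output, mean systemic pressure below 60 mmHg or complete occlusion means stopping sooner, and you should still budget for losses. At harvest, expect about 50 mmHg and a heavily loaded but compensated ventricle.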